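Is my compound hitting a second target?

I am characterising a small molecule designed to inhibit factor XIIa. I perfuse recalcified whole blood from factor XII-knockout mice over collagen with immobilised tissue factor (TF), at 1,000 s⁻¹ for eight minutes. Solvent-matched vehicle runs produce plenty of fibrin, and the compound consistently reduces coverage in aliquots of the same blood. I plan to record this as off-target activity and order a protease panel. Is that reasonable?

A hasty verdict that the drop could be ordinary factor XIIa inhibition would credit an enzyme that your samples lack.

That explanation deserves attention when blood contains factor XII. In short arterial-shear runs, fibrin on immobilised TF can remain partly factor XIIa-dependent, so a reduction there does not alone show poor selectivity. Findings differ among labs, and anyone using normal blood should check their own surface with corn trypsin inhibitor.

Your blood comes from factor XII knockouts, however. There is no factor XIIa contribution to remove, and the compound must be acting on something else. Your vehicle runs also give a solid baseline and account for the solvent, so your reading is right.

Go ahead as planned. Calculate vehicle minus treated fibrin coverage for each animal, and report it with the baseline as factor XII-independent activity at that concentration. Include thrombin and factors VIIa, IXa, Xa and XIa in the panel. Look at platelet coverage as well, since reduced platelet deposition can also lower fibrin.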